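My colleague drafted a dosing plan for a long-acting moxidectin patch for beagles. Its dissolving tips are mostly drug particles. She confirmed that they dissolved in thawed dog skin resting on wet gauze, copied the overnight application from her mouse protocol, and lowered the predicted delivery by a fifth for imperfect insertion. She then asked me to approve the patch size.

I would establish wear time in live beagles first. Poorly soluble tips can take days to detach in living minipig skin, so early removal leaves almost no depot. Whether dogs behave similarly is uncertain, and wet excised skin cannot settle it. Try the final patch and dressing for 24, 48 and 72 hours, inspect and assay the used patches, and follow plasma after removal. Select the shortest tolerated period with tips gone, residual drug stable and exposure persisting. Then size the patch from its dose-normalized plasma exposure relative to intravenous dosing.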